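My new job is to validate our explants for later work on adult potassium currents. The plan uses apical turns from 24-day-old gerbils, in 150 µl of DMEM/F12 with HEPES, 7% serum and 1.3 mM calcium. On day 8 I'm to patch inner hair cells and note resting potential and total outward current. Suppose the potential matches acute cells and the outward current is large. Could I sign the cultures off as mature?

Both readouts are totals, taken after days in unfamiliar surroundings. A cell that loses the input holding it in its adult state may swap mature components for juvenile ones while the totals barely move.

At this calcium concentration most transducer channels will be shut at rest, so the depolarisation that sustains maturity will be missing. The slow delayed rectifier can still supply a big outward current, and the immature inward rectifier can hold a normal-looking potential. I'd be approving regressed cells.

So I could only call them recordable, as expected for eight days. In ordinary medium, fast BK goes by about day 5, and the inward rectifier builds to roughly 100 pA by day 8.

I'll add cultures at about 40 µM free calcium, using roughly 2.2 mM HEDTA and checking it, since the extra transducer current helps preserve BK. Then I'll compare both media with acute tissue, measuring BK near −25 mV at 0.7–1 ms, and seeking the inward rectifier with hyperpolarising steps from −64 mV, without fitting leak at very negative voltages.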